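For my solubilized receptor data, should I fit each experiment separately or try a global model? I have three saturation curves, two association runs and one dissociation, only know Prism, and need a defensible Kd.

Fit each independent experiment separately, and report the Kd from the three saturations, with the kinetics as a cross-check. That gives you an error reflecting variation between experiments. One model covering everything needs custom equations in Prism and can hide disagreement between the methods.

1. Fit each saturation with "One site, total and nonspecific binding", using measured tracer concentrations and individual replicates. Check that less than 10% of tracer is bound, that the range spans roughly 0.1 to 10 times Kd, and that the residuals show no trend. If depletion is greater, use the ligand depletion model or repeat with less receptor.

2. Convert the three Kd values to pKd and calculate the mean and 95% confidence interval. Convert back to give a geometric mean Kd and its interval.

3. Fit the dissociation to a one-phase decay, fixing the plateau at zero if you have subtracted nonspecific binding and dissociation is complete. Check that your saturation incubations lasted at least five half-lives.

4. Fit each association with the association kinetics equation, constraining the tracer concentration and your measured koff. If the runs used different concentrations, you can also fit them together with shared rate constants, allowing separate Bmax values if the receptor amounts differed.

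5. Calculate koff divided by kon and compare it with the saturation Kd. Agreement within about two- to threefold is reassuring. For a larger gap, look at incomplete equilibration, depletion or receptor decay in detergent, and don't average the two values.

If yours is M2 muscarinic receptor in digitonin, or association peaks and then falls, follow binding overnight. Five half-lives can be too short, apparently because sites slowly shift to lower affinity. If binding settles at a nonzero plateau, run the saturations there. Continuing loss suggests inactivation.

A global saturation fit, sharing Kd but leaving Bmax and nonspecific binding separate, is useful if one curve is poorly defined. Its confidence interval will probably be too narrow, so label it as a fitting error.

Report Kd with its interval, n = 3, incubation time, temperature and detergent, and describe the kinetic value as supporting evidence. If you can do more bench work, repeat the dissociation twice, since your kinetic Kd currently depends on that single run.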